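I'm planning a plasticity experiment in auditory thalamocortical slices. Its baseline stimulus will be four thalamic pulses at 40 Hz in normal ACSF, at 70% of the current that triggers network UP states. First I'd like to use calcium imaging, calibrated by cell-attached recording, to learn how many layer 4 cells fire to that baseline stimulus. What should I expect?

Probably only a handful, firing unreliably. Any weak test leaves some capable responders below threshold, which misleads when silence is read as inability. Yeast researchers meet this when a faintly phosphorylated protein shows no shifted band and gets called unmodified. In auditory slices, direct spiking often seems to need more current than UP states do, so a stimulus like yours would undercount the cells that the thalamus can drive.

However, you are asking how many fire to this particular stimulus. A neuron that would need more current is a true negative for that purpose, and changing the current or the bath would answer a different question.

Go ahead in normal ACSF at your planned setting. Average at least nine burst-free trials, and report the count as cells responding to the baseline stimulus.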